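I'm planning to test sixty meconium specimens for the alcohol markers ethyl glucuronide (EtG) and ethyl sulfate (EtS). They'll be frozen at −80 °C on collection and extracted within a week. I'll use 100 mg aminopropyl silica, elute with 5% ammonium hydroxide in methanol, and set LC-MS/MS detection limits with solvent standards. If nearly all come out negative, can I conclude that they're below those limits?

Most people would ask about decay in storage, but a week at −80 °C makes that unlikely.

I'd look instead at borrowing a limit from a clean liquid for a crude material. Other constituents of a sample can damp the response to the target, and standards never encounter them. Glutathione assays have a similar problem: blood extracts treated with dichloromethane read low against untreated standards, probably because dissolved solvent slows the measuring enzyme.

Your unwanted material comes from the meconium itself, and methanolic ammonia carries it into the vial. It probably suppresses ionisation, so weak positives could disappear. Those negatives wouldn't support your conclusion, and you might underestimate exposure.

On this sorbent, putting the ammonia in acetonitrile lets you take off EtS while leaving EtG and the interferences behind. Use 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile on the methanol-washed, dried cartridge. Next, send the interferences to waste with 1 mL of 1% formic acid in methanol, which leaves EtG bound at this stage. Rinse with 1 mL of methanol, dry, and elute EtG with 1 mL of 3% formic acid in methanol. Dry the fractions separately, and establish your calibration and limits in spiked blank meconium taken through those same steps.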